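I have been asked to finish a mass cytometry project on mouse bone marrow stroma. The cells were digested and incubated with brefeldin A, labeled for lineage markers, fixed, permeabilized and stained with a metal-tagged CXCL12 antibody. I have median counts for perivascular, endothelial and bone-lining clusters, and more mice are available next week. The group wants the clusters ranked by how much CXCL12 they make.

The antibody went on only after permeabilization, so my counts combine internal CXCL12 with any captured on the surface. Brefeldin A leaves that coating in place, and an isotype cannot expose specific staining. I will split fresh samples, staining one half intact and cold before fixation and the other after permeabilization, at matched antibody concentrations. After subtracting each half's background, I will rank clusters by total minus surface. Fixation makes this approximate, and internal protein may be endocytosed, so I will name producers only where sorted-cell qPCR agrees.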